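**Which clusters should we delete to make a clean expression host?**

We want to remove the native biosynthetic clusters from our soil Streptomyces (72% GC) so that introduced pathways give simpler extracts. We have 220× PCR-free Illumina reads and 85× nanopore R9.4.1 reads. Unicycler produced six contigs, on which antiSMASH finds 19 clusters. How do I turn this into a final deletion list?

**Best answer**

Check the inventory first. Unicycler builds its graph from Illumina reads and uses long reads mainly to resolve it. At your GC content, whole clusters can be left out, even with deep PCR-free data and few contigs. The loss can exceed a tenth of the genome, so your "clean" host could retain pathways you never saw.

1. Assemble the nanopore reads alone, for example with Canu. This matters most. Repeat with subsamples to see whether size and contiguity level off, which may take around 70× at high GC.
2. Polish with Pilon and your Illumina reads, since R9.4.1 indels can hide clusters or create false calls. Distrust frameshifts wherever short reads do not map uniquely.
3. Calculate (long-read length − hybrid length) / hybrid length. Align the assemblies, discounting contaminants and duplicated contig ends. Extra sequence with normal nanopore depth but little Illumina depth suggests library bias.
4. Annotate both, since either can miss a call and the hybrid may retain a small plasmid. Match clusters by nucleotide alignment, because frameshifts obscure protein matches. Flag split clusters and those at contig ends before counting.
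5. For each missing cluster, map raw long reads to a genome that carries it. Coverage throughout indicates presence. No cluster-specific coverage, ideally with reads joining the flanks, supports absence.
6. Record "absent" only when the long-read assembly and raw reads agree. Otherwise, write "not detected in this assembly" and name the assembler.

Draw your deletion list from the supported clusters in both assemblies, and design homology arms on well-polished sequence.

The evidence is limited and labs report mixed results. Hybrids can be nearly complete at 30–68% GC, so let steps 3–5 show whether your strain is affected.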